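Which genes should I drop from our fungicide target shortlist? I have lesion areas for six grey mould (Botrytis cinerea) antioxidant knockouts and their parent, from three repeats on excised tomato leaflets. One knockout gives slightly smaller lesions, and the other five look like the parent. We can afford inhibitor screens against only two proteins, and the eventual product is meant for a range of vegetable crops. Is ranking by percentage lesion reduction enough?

Retest all six knockouts on several hosts side by side before dropping any. Antioxidant mutants can look almost healthy on excised tomato yet struggle on intact plants of other species, so your ranking could discard the best target. No single replacement host reveals everything either.

1. Confirm that independent transformants agree and that germination and growth are normal without stress. General sickness would confound everything below.

2. Alongside tomato, use attached leaves of bean, Nicotiana benthamiana and Arabidopsis. Do three runs with five plants per host, inoculating each plant at least three times per strain.

3. Prepare ungerminated conidia at 100,000/mL. Pregermination increases oxidant tolerance and can shrink the effect you want.

4. Give bean and tomato 20 µL drops in Gamborg's B5 with 25 mM glucose. Arabidopsis takes B5 with 50 mM glucose and 0.3% agar. On N. benthamiana, set spore-bearing water-agar plugs over 10 µL of the bean medium.

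5. After 48–60 hours, calculate (infected area − droplet area) and divide by the parent's mean for the same host and run. Count how often lesions form too.

6. Model size with strain, host and strain × host, allowing for run and plant. If the interaction holds up, rank the genes within each host.

7. Test candidates on normal Arabidopsis and an RBOHD activation-impaired line, which has a weakened oxidative burst. Avoid the RBOHD knockout, whose growth and defence hormones are altered. Because the parent also gains a little, compute R = (mutant/parent on impaired plants) / (mutant/parent on normal plants), with a confidence interval. R above one supports preferential rescue, which will probably be partial.

Favour genes that matter on several hosts, and call the rest dispensable only in these assays. Support for this panel is narrow, so pilot your own crop cultivars, including attached and detached leaves of one species.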